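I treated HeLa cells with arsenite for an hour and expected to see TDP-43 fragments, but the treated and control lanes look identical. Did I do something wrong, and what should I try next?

You probably did nothing wrong. An hour of arsenite, typically at 0.5 mM, gives robust stress granules in HeLa cells but often little or no TDP-43 cleavage. The earlier change is a loss of solubility, which a whole-cell lysate won't show.

First confirm that the stress worked, either by blotting your existing lysates for phospho-eIF2α or by staining treated cells for G3BP1 granules. If there's no response, make fresh arsenite and check the dilution.

Next, look in the pellet, since spinning a RIPA lysate can remove the very material you want. Wash the pellet once, sonicate it in 7 to 8 M urea buffer without heating, and run it beside the soluble fraction. Expect mainly a shift of full-length protein into the insoluble fraction.

If fragments are the goal, try 0.25 to 0.5 mM for 1, 2, 4 and 6 hours, collecting the floating cells too. Include 1 µM staurosporine for 4 to 6 hours as a positive control, which should give caspase fragments at about 35 kDa and, more faintly, 25 kDa. Load 30 µg on a 12% gel and use an antibody known to detect these fragments, because those against the extreme N-terminus will miss them.

If staurosporine gives cleaved PARP but no TDP-43 fragments, suspect your antibody or exposure. If only staurosporine gives fragments, it's the better way to generate them, though arsenite may still be making a little. To look for a faint 35 kDa band in the soluble fraction, try Abcam ab57105, since Proteintech 10782-2-AP can miss low levels even though its immunogen overlaps the fragment. That varies between labs, so compare them on your HeLa lysates.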